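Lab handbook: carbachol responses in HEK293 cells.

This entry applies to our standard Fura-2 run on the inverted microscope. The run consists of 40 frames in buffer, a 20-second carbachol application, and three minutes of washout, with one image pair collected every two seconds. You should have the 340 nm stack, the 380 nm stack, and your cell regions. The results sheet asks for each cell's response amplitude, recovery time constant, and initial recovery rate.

1. Confirm that illumination was unchanged and that all 40 buffer frames are quiet. Everything below depends on them, and a very short or spontaneously active baseline cannot support the correction.

2. Align the stacks, subtract background, and divide 340 by 380. Average over the area occupied by cells to suppress noise.

3. **Fit D(t) = a·exp(−bt) to that average using only the frames before carbachol.** The channels can fade at unequal speeds, so the ratio may creep even within minutes. Allow positive or negative b, since creep can go either way. Never add the end of washout to steady the fit. Calcium often has not returned to rest, and you would erase part of the response.

4. Extend D over the whole run and calculate Rc(t) = R(t)·D(0)/D(t) for every cell's ratio R. We divide because fading is multiplicative. Subtracting a constant leaves the creep in place, making responses look smaller and briefer if it is downward, or larger and longer if upward. Skip this step only when the total projected change is trivial beside your weakest response.

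5. Average each cell's corrected buffer values, discarding those more than two standard deviations from the mean, and subtract the result. This keeps stray frames from setting the zero.

6. Record the peak A and its time tp, then fit the falling phase with A·exp[−(t − tp)/τ]. Enter A, τ, and the initial recovery rate A/τ in ratio units per second. Look at the residuals, because a single exponential is approximate. You may add a constant for a plateau, but it does not replace step 4.

7. Verify that baselines are horizontal and that silent cells stay so until the last frame. This tests the extrapolation.

8. Repeat with b shifted across its uncertainty to see how stable A and τ are. Flag slow decays in dim or barely responding cells, since noise can produce them.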